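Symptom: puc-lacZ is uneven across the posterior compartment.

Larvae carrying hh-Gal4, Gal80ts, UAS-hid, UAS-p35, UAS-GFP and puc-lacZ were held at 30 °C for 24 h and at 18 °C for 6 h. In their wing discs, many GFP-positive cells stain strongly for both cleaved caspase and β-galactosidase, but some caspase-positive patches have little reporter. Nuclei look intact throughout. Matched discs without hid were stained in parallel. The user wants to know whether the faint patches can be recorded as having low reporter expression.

The genotype includes UAS-p35, so the caspase-positive cells are prevented from completing apoptosis. Such undead cells can stain for cleaved caspase while retaining their reporter.

Faint puc-lacZ is suspect when a long hid pulse actually kills cells, because the signal is depleted as they die. In that setting, a pulse of about 6 h followed by 6 h of recovery helps reveal their response. Here death is blocked, as the intact nuclei also suggest. The strong staining elsewhere in the compartment shows that the reporter has had time to appear. Keep the schedule and quantify normally.

1. Image experimental and control discs with the same unsaturated settings, covering the full depth of the epithelium.
2. Outline the posterior compartment using GFP.
3. Measure nuclear β-galactosidase, subtract background, and compare with the corresponding region in discs without hid.
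4. Score caspase separately, then overlay the two maps.

Record the faint patches as having low puc-lacZ expression at the time of fixation, and include them with the bright ones when summarizing each disc.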